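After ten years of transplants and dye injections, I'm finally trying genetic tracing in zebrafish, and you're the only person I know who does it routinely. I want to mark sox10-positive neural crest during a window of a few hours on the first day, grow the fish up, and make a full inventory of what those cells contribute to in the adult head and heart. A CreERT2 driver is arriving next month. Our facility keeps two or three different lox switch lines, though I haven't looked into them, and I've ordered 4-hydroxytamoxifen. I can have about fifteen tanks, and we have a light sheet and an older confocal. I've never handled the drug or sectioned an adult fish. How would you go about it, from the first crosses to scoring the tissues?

I'd vet the switch lines first, because many go silent in adult tissues, leaving holes in your inventory. ubi:Switch is a reasonable start. Section spare adults now to check default color expression throughout the head and heart, which also gives you practice.

- Cross the driver to your best two reporters and compare switching at 3 to 5 days after identical pulses. Favor the one that switches more crest cells, since a bright line may still recombine poorly and miss real derivatives.
- Dissolve 4-hydroxytamoxifen at 10 mM in ethanol, wearing gloves in a hood, and freeze dark aliquots. Heating for ten minutes at 65°C before use restores stored stock.
- Pilot 5 to 10 µM from about 12 to 16 hours, then wash three times. Recombination outlasts washout somewhat.
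- Check early labeling on the light sheet, since sox10 also marks otic epithelium and, later, oligodendrocytes and cartilage.
- Allow nine tanks for treated fish from three clutches, three for vehicle siblings and three for stocks. Raise those controls to adulthood, because persistent sox10 expression lets leak accumulate.
- Fix heads and hearts separately overnight in cold 4% PFA. Decalcify heads in 0.5 M EDTA for about a week, sink everything in 30% sucrose, and cryosection at 14 to 20 microns.

Stain for the switched reporter and cell type markers, and score six to ten fish on your confocal, saving the light sheet for cleared hearts. Record how many fish show each derivative, since mosaic labeling makes absence weak evidence. Report missing ones as not detected, and check any that matter with a second efficient reporter.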